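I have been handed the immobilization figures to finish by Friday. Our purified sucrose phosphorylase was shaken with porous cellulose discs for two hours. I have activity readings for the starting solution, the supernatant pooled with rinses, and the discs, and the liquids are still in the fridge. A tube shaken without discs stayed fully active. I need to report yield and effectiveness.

I need protein readings first. Shaking with discs can inactivate enzyme that never binds, which my disc-free tube cannot reveal. Counting those lost units as bound could roughly double my yield and halve my effectiveness, though the size needs checking here.

I will exclude precipitate, then measure total protein in both liquids, blanking with buffer shaken with discs. The difference is my bound protein. Dividing it by starting protein gives yield. For effectiveness, I will divide total disc activity by the product of bound protein and starting units per milligram.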